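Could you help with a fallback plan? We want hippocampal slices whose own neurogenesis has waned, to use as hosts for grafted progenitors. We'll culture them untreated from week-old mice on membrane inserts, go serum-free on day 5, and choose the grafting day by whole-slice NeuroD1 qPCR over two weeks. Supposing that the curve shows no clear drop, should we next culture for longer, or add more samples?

Before doing either, look at what the curve stands for. You would be inferring how many cells are being born from the total amount of a transcript that earned its reputation in the intact animal. That inference holds only while expression stays confined to a brief stage. If cells in a dish keep the gene on as they mature, the total can hold up after the supply of new cells has dwindled.

Here the transcript is NeuroD1, and maturing granule cells may be the ones keeping it on, although nobody has established that. You would go on waiting for a decline that had already happened, and graft into needlessly old slices.

In these cultures, bulk NeuroD1 can stay near its starting level for two weeks while granule cell production falls about 90% within the first. More samples won't repair that, so change the target. Measure DCX, adding Hes5 if RNA allows, in freshly cut slices and on days 1, 3, 7 and 15, with four to six slices per pool. Expect both to roughly halve by day 3 and later reach 20–30% of baseline, which understates the loss of new neurons. Confirm your grafting window in sister slices by giving BrdU for 48 hours from day 0 or day 7, and counting BrdU/Prox1 cells 14 days afterwards.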